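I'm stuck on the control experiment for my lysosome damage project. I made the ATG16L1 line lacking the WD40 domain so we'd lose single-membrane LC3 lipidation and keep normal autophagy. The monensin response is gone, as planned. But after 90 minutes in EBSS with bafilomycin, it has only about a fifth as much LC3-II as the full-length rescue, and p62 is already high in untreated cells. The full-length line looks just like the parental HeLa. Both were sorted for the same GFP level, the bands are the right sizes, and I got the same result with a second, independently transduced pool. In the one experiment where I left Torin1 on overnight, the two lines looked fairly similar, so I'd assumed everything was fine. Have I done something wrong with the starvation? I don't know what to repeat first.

Your starvation is probably fine, since the full-length rescue responds and p62 is high before you starve. My best bet is the deletion itself. Losing the WD40 domain can weaken FIP200 and WIPI2 binding even with their sites intact, delaying induced autophagy by hours and lowering basal turnover. That fits your weak early LC3-II and high p62, and overnight Torin1 would hide it by letting slow lipidation catch up.

This doesn't happen in every system, so check yours with a time course first. Run full-length, truncated and knockout lines in EBSS for 0, 1, 3, 6 and 12 hours, with and without bafilomycin for the last hour. Flux that appears late means the line is slow but active.

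Meanwhile, sequence the plasmid and check where the protein ends, allowing for isoform numbering. The WIPI2 and FIP200 binding region is roughly residues 207 to 246, so if it stops before about 250, remake it to end around 336. GFP right beside the cut could also obstruct binding, so move it to the N-terminus if needed. To test for poor assembly, blot a GFP pulldown for ATG12-ATG5, FIP200 and WIPI2. Keeping ATG5 while losing the others points to failed recruitment, as do WIPI2 puncta without ATG16L1 after an hour in EBSS.

For lysosome damage, I'd make full-length K490A now anyway. It loses single-membrane lipidation while preserving canonical autophagy, so it is the cleaner control. Validate it beside the full-length and knockout lines with basal p62, monensin, and 30, 60 and 120 minutes of EBSS with and without bafilomycin. Hold off using the current line, because it can't separate the two pathways.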